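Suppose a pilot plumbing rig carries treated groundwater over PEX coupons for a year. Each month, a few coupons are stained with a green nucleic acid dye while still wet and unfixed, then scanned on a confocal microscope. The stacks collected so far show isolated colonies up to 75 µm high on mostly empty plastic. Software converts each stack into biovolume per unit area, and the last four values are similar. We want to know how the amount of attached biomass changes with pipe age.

A voxel is counted only if dye reaches it and enough fluorescence returns. Measured biovolume, B = foreground voxels × voxel volume ÷ imaged area, therefore describes visible material alone.

Idealize a colony as a hemisphere of radius R, stained to depth d from its curved surface. When R exceeds d, a core of radius R − d stays dark, and the visible fraction is f = 1 − (1 − d/R)³. At R = 5d, about half is missed. Since f falls as colonies enlarge, growth is increasingly understated, and cells packing into the core add no signal. Severalfold growth can thus resemble a plateau. Coverage appears nowhere in f, so sparse films are vulnerable, and replicates err alike.

The procedure follows from this.

First, try to increase d. On the most developed biofilm, extend incubation or add dye until interiors stop brightening, with sterile coupons as background controls.

Second, look for f below one. Examine XZ and YZ sections of the largest colonies each month, since projections lay the bright roof over the core. If colonies are hollow, report B as a minimum, together with B after filling outlines in each slice.

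Third, and most important, measure biomass in a way that does not depend on d. Divide every coupon and image one part. Sonicate the other for about three minutes in filtered, dechlorinated water, then scrape, rinse, and pool. Obtain total and intact counts by flow cytometry, using SYBR Green I without and with propidium iodide. Subtract ATP in a 0.1 µm filtrate from total ATP to get intracellular ATP. Convert each using concentration × pooled volume ÷ sampled area. When these rise while B stays flat and colonies look hollow, let them define the trend.

Do not use f as a correction factor. Limited penetration is an inference, and attenuation or true voids also produce darkness. Validate stronger staining and filling against counts, remembering that clumping, sonication damage, and extracellular DNA can distort those too.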